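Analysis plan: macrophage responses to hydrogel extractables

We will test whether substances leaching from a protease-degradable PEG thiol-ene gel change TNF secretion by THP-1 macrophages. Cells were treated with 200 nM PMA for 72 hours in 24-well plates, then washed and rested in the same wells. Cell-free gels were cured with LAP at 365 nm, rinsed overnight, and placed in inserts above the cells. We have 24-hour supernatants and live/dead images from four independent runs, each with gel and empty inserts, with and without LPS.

The order of differentiation matters when THP-1 cells are enclosed in a gel by radical photopolymerization. Macrophages lifted from plastic can survive this poorly, so the default there is to encapsulate monocytes and add PMA afterward. Results vary between laboratories, and any extension to embedded cells should check both orders. Here, the gels were cured without cells, and the macrophages never left their wells. They experienced no polymerization, detachment, or encapsulation. Differentiation on plastic is appropriate, and we will use the standard analysis.

1. We will fit a four-parameter logistic curve to the standards on each ELISA plate, interpolate TNF concentrations, and correct for dilution. Samples above the range will be diluted and rerun, and those below it will be flagged.
2. We will count live and dead cells in fields chosen by a fixed rule, then scale live counts to the well area. Viability will be reported as its own outcome, since extractables could affect it.
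3. We will calculate TNF per viable cell as concentration multiplied by medium volume, divided by live cell number. Raw concentrations will be reported alongside it.
4. We will average replicate wells within each run. The run is the experimental unit, because wells from one cell preparation are not independent.
5. For the primary comparison, we will take the natural logarithm of the ratio of gel to empty-insert values under LPS in each run. The 95% confidence interval is the mean log ratio ± 3.18 × SD/√4. Exponentiating gives the fold change and its limits.
6. We will repeat this calculation for unstimulated wells where TNF is quantifiable, and confirm that LPS raised secretion in the empty-insert controls.

We will plot every run and interpret a consistent difference as an effect of sharing medium with the gel.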